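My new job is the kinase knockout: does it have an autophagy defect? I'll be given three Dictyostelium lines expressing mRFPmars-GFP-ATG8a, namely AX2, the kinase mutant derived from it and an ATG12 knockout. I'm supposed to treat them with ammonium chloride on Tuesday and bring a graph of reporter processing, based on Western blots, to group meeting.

The graph has to show the linked RFP-GFP fragment. This setup gives no detectable free GFP, so plotting that would make all three lines look alike. The linked fragment does drop when ATG12 or ATG16 is lost.

I'll treat the lines side by side with two successive two-hour doses of 100 mM NH4Cl and blot the full 20–100 kDa range. I want the band around 54 kDa that binds GFP and RFP antibodies but not anti-ATG8a. Intact reporter, around 70 kDa, should bind all three. From anti-GFP intensities I'll calculate linked / (linked + intact).

Is this sure to measure autophagy? No. The ratio is unvalidated, and although autolysosomes are the likely source of the fragment, it could be cut elsewhere or in my lysate. Different reporter expression or other proteolysis could also weaken the band. I can compare expression across lanes and see whether live imaging shows a smaller share of autolysosomes too.

Still, this is the product that separates known mutants from wild type. I'll plot it for the kinase line beside both controls.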